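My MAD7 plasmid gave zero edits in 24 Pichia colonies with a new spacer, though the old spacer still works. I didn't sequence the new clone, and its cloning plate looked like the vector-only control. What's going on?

Most likely your clone is empty vector. A cloning plate resembling the vector-only control suggests mostly uncut or religated backbone, which would transform Pichia happily without editing your target.

Sequence the guide cassette before transforming again. If the spacer is missing, screen eight to twelve more E. coli colonies by PCR with one spacer oligo and a backbone primer. If none is positive, check the overhangs, reanneal the oligos and reclone into freshly digested, gel-purified vector. A dephosphorylated backbone needs phosphorylated oligos. For Golden Gate, finish with an extra digestion to reduce background.

If the spacer is correct, confirm that it matches your strain and has a TTTV PAM immediately 5′ of the genomic target. Then try two or three other spacers, with the old one as your positive control.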